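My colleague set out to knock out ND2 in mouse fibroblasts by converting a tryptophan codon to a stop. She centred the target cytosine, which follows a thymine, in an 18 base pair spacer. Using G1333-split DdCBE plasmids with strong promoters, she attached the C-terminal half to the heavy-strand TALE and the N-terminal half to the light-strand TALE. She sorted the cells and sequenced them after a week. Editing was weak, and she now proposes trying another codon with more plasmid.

She should keep the site and exchange the deaminase halves. Her target is on the heavy strand, the noncoding strand of ND2, so she has placed G1333-C on the TALE recognizing the edited strand. That seems natural, but this split tends to edit a central cytosine better when G1333-C sits on the TALE recognizing the other strand.

The rebuilt editor should have G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. Running her original pair beside it will show how much the swap helps, which matters because the rule comes from a single mouse line. She can then compare TALE pairings in the better orientation.

More plasmid would leave the orientation unchanged and risk more stray editing. Once the target edits well, she should sequence the entire mitochondrial genome and express mean non-target C-to-T frequency as a multiple of the untreated value. If it is severalfold higher, she should add a hammerhead ribozyme after the stop codon, link the monomers through T2A, or do both to approach background. She must then confirm that enough ND2 editing remains.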